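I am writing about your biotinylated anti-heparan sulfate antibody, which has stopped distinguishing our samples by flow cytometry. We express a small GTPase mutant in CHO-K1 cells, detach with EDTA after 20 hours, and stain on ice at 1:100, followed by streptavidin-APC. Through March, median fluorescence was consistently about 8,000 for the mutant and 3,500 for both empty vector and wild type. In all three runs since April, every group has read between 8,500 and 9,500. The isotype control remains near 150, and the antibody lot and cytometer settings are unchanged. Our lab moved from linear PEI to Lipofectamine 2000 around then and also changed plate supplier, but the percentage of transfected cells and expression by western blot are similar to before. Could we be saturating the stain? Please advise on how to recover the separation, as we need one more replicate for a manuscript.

The switch from PEI is a likelier cause than saturation. Your mutant has barely changed, while your controls have risen to meet it. PEI binds heparan sulfate and can mask it or drive its internalisation, so it may have lowered your earlier controls, with the mutant resisting that loss or recovering faster.

To check, transfect all three constructs with PEI and Lipofectamine side by side, include untransfected cells, and stain at 20 hours. If untransfected cells read near 9,000 and PEI vector cells near 3,500, PEI was lowering the baseline. If untransfected cells read near 3,500, Lipofectamine is raising it. If everything stays high, compare the old and new plates, then try an earlier cell vial.

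You can test saturation in the same run by titrating the antibody from 1:50 to 1:800 at a fixed cell number and confirming that APC is within the detector's linear range. Antibody excess normally preserves differences in antigen abundance, so dilution alone is unlikely to help. A heparinase III treated sample will confirm specificity.

Returning to PEI may well restore the separation, but that replicate alone would not show that the mutant raises basal heparan sulfate. If the effect requires PEI, the manuscript should say so and include the untransfected and Lipofectamine results. Electroporation or inducible expression would provide an independent test.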